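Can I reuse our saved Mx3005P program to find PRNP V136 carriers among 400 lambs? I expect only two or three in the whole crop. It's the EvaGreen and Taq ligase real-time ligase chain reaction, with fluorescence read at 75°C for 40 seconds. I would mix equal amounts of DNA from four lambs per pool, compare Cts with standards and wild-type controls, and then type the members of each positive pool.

Yes, you can. What counts is the allele's frequency in the tube. With four lambs per pool, even one heterozygote supplies one allele in eight, or 12.5%, however rare carriers are in the flock. If you were using large pools with V136 below about 1%, you would want the shortest reliable read, since ten extra seconds increase background and cost about threefold in sensitivity. At 12.5%, a 40-second read leaves ample room. Load the saved program, screen the 100 pools, and genotype the lambs from the positive ones.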